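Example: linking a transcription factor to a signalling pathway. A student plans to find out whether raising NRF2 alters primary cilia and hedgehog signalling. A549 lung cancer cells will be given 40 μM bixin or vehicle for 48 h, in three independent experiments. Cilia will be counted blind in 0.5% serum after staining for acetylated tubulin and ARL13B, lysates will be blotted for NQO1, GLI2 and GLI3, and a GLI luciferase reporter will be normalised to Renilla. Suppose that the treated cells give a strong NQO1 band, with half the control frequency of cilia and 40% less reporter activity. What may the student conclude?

Let's start with how much room NRF2 has to rise. Normally KEAP1 sends it for destruction with a half-life of roughly 15 to 20 minutes, and bixin raises it by interfering with KEAP1. If we slow that destruction fivefold, we get about five times as much protein. But A549 cells carry an inactivating KEAP1 mutation, G333C, so their NRF2 is already stabilised and its targets are strongly expressed. If KEAP1 accounts for, say, only a fifth of the remaining turnover, blocking it completely gives us just 25% more. The figures are illustrative, but they show how little is left for bixin to release.

Now we look at the strong NQO1 band. Untreated A549 cells are exceptionally rich in NQO1, so we should expect a strong band in the vehicle lane too, quite possibly saturating the exposure. The treated band alone gives us no evidence of induction.

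What else could halve ciliation? Medium with 0.5% serum holds roughly 2 μM albumin, against 40 μM of a lipophilic compound. Even with several binding sites per albumin, much of the bixin is available to enter membranes for two days. Membrane disturbance, stress or altered cell cycling could plausibly reduce both cilia and reporter activity, and Renilla normalisation would not tell us which was responsible.

The student may conclude that bixin reduces ciliation and GLI reporter activity in A549 cells, but not that raising NRF2 does so. Most likely NRF2 activity barely changed and bixin acted by another route. We also haven't shown that cilium loss caused the reporter fall. We should compare NRF2 and NQO1 with vehicle on unsaturated blots, then test bixin in a ciliated, KEAP1-intact line such as BEAS-2B, with and without NRF2 knockout. In A549, the informative experiment is to lower NRF2, by knockdown or restoring KEAP1, and see whether cilia increase.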